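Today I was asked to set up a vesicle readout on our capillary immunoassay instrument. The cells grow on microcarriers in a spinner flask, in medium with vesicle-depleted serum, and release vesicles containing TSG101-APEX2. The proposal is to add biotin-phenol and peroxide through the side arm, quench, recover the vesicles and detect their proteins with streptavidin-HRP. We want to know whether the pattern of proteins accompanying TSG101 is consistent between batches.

Vesicles dispersed in culture medium can remain undetectably labelled while the cells beside them label well, even when both contain APEX2. Dilution is the suspected cause, and stirring leaves my vesicles just as dilute. If I dose the flask, I could end up comparing background traces and calling the batches consistent. Recovering the vesicles later cannot supply the missing biotin.

So I will draw off the medium first, leaving the microcarriers behind. After clearing spins at 300 × g for 10 minutes and 2,000 × g for 20, I will reduce the volume tenfold by ultrafiltration and make a polymer pellet. Only then do the intact vesicles meet the reagents: 500 µM biotin-phenol for half an hour, and 1 mM H2O2 for sixty seconds. Keeping the pellet in place, I will quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis.

I have only qualitative support from dish cultures, so each batch needs a companion pellet without peroxide. I will compare patterns only where the labelled trace clearly exceeds it.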